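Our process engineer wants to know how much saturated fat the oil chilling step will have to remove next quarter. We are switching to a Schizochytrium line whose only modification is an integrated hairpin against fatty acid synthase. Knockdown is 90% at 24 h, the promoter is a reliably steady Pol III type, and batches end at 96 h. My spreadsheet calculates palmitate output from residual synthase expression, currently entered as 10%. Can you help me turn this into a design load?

Change that 10% first, because it probably understates your load. Hairpin silencing in Schizochytrium loses strength as the batch proceeds, and a steady promoter does not prevent this. The reason may be that the organism has no RNA-dependent RNA polymerase to reinforce the signal. Adding one recovers something like 20% at 96 h, which gives us a stopgap correction.

Estimate harvest knockdown as 0.90 − 0.20 = 0.70, or as 0.90/1.2 = 0.75 if the recovery is relative. Residual expression then ends at 25–30%, up to three times your entry. Let it rise from 10% to that level between 24 and 96 h, and add up palmitate production over the batch.

Repeat with endings of 15% and 45%, representing losses of 5 and 35 points. Tell your engineer that these limits are subjective and the central value rests on thin, indirect evidence.

If one chiller size covers all cases, proceed. Otherwise, measure the transcript against the parent at 24, 60 and 96 h in three independent transformants before ordering equipment.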